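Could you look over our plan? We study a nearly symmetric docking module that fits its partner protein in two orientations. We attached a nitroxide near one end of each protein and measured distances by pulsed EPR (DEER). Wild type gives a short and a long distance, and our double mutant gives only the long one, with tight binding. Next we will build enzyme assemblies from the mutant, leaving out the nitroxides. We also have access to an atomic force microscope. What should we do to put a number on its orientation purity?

The usual approach is to integrate the distance peaks, but that gives the purity of a protein carrying both mutations and labels. Like a fluorescent dye, a nitroxide meets different surroundings when the module flips and may destabilize just one orientation. Wild type can keep both peaks while a weak mutant loses one, and the other orientation keeps binding tight. Your assemblies could still be mostly in the short-distance orientation. Your present data cannot tell, so I would do this:

1. Model the labels in both orientations, looking for contacts with the interfaces or mutated residues. Identify a more remote site.
2. See whether pulling distinguishes the orientations. Tether each protein at a defined position, fuse a known marker domain to each, and accept only curves showing both markers unfolding.
3. Assign orientations using the entire curve, since unfolding of a stabilizing domain can make a strong complex rupture at low force. Proportions should hold across speeds, and mutations against opposite faces should shift them in opposite directions.
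4. Compare wild-type proportions from pulling and DEER. An undersized short-distance peak warns that your mutant will look too good.
5. Run the essential comparison, which is the double mutant with and without nitroxides in the same pulling assay. Add both wild-type forms if possible, but do not borrow a correction from them, because label and mutation effects need not add.
6. Turn each short-distance orientation fraction f into f/(1−f). Dividing labeled mutant by unlabeled mutant gives the label bias. Dividing unlabeled mutant by unlabeled wild type gives what your mutations achieved.
7. Quote the unlabeled mutant's proportions, and repeat DEER with the label moved as a further check.

The instruments may also disagree because DEER uses frozen samples and brief tip contacts can favor the faster-forming orientation. Vary the contact time if your assemblies will stand for long. Meanwhile, describe the purity as undetermined.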